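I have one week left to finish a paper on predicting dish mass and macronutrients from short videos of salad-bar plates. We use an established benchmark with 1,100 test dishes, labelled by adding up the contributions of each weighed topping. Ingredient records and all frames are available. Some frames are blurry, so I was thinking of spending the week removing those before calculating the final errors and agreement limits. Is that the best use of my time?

Spend the week on the ingredient records. Discarding poor test frames tends to gain a few percentage points at most, although evidence is limited and does not cover cleaning training images. By contrast, gross weight errors in under 1% of dishes can widen agreement limits as much as tenfold.

On Monday, leave predictions aside and tabulate quartiles, SDs and extremes for every target and split. Flag impossibilities, such as a seven-kilogram salad.

On Tuesday, compare toppings with their typical portions and verify the totals. Excess dressing can corrupt fat even when the listed plate mass looks normal.

On Wednesday, watch the flagged videos. Fix only weights supported by independent evidence, then regenerate mass and all nutrients. Preserve truly heaped plates, exclude unsalvageable records from the corrected labels, and list each change.

On Thursday, evaluate one set of predictions against official and corrected labels. Using d = predicted − reference, compute mean(|d|) and mean(d) ± 1.96 × SD(d). Inspect remaining extreme points, but never delete on residual size alone.

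On Friday, write up both evaluations with the correction and exclusion counts. Their difference shows how much the labels mattered in your benchmark.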